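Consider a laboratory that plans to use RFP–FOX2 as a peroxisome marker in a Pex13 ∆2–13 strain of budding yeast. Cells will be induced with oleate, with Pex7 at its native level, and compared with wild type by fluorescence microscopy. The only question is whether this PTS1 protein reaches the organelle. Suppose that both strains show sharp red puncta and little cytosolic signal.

A control is useful when it bears on the cargo being scored. In this mutant, native Pex7 conceals a PTS2 defect that emerges when the carrier is lowered about tenfold, so claims about PTS2 import require that retest. RFP–FOX2, however, travels by the PTS1 pathway and does not use Pex7. It remains imported even when Pex7 is reduced. Ordinary microscopy is therefore sufficient: image both strains with identical settings and compare punctate with cytosolic signal. Given the pattern described, report that RFP–FOX2 is imported and use it as the marker.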